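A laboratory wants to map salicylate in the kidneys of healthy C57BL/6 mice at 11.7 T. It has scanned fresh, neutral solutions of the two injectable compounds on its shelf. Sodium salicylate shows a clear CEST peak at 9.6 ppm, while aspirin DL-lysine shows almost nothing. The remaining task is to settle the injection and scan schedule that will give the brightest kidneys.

The tubes favor sodium salicylate, but they lack both enzymes and a circulation. In a mouse, esterases uncover aspirin's phenolic proton within minutes, so delivery can matter more than activation. Expect aspirin DL-lysine to enhance kidneys faster and roughly three times as strongly, around 15% against 5%. Both compounds therefore belong in the animal pilot.

Dissolve aspirin DL-lysine freshly in sterile water at 300 mM, and prepare equimolar sodium salicylate. Confirm tolerability, since 100 µL supplies about 240 mg/kg of aspirin. Acquire a B0 map, unsaturated references (M0) and baselines at ±9.6 ppm, saturating at 6 µT for 3 seconds with a 10-second repetition time. Inject 100 µL intravenously and alternate offsets for 60–70 minutes, because both agents peak at 30–40 minutes. From the saturated signal Mz, calculate ST = 1 − Mz(+9.6 ppm)/M0, subtract the baseline mean, and smooth over about 20 images.

The ratio rests on little evidence, and weaker albumin binding is only a proposed explanation. Let the pilot curves decide.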